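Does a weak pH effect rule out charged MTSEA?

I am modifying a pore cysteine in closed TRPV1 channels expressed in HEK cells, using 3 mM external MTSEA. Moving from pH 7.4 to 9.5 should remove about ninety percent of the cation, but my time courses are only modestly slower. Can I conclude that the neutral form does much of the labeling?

Both measurements used 3 mM, where modification may be almost saturated, apparently limited by slow exposure of the cysteine. Tenfold less cation could then cost only about half the rate, with extra thiolate helping little. You cannot exclude the charged form yet.

Add 0.1 mM at each pH. Calculate the charged fraction as 1/(1 + 10^(pH − 8.5)), the remainder being neutral. Plot the time constant against each form's inverse concentration, allowing a nonzero intercept. Favor whichever puts all four conditions, correctly ordered, on one rising line. Saturation is not established for every site, and your intercept tests for it.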